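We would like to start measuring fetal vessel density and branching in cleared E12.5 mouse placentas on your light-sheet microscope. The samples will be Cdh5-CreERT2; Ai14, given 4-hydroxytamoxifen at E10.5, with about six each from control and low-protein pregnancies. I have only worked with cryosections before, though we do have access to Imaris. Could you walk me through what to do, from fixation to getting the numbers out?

I would use iDISCO+ clearing, which handles blood-rich tissue well, and measure vessels from a CD31 stain. With an E10.5 pulse, this driver also labels the sinusoidal giant cells and syncytiotrophoblast layer I around maternal blood spaces, so segmenting tdTomato would inflate density and create false branches. Bring Cre in through the father to avoid maternal labeling, though trophoblast will still be red. Spread your six placentas per diet over as many dams as possible, because the litter is your experimental unit. Pilot two spare placentas and a Cre-negative control first.

Let each placenta bleed from the cut cord in PBS, and keep embryo tissue for genotyping and sexing. Fix overnight in 4% PFA at 4°C, wash, and dehydrate through methanol. Incubate overnight in 2:1 dichloromethane:methanol, wash in methanol, and bleach overnight in 5% hydrogen peroxide in methanol at 4°C.

Rehydrate, then permeabilize and block for a day each. Stain with goat anti-CD31 (1:200) and rabbit anti-RFP (about 1:500), followed by donkey Alexa Fluor 647 and 568 secondaries (1:500), respectively. Anti-RFP is only needed if you want to see the reporter, which clearing quenches. Allow four days at 37°C and a day of washes for each round, and check in the pilot that CD31 staining reaches the center.

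Embed in 1% agarose, dehydrate, and clear with three hours in dichloromethane:methanol, two 15-minute dichloromethane washes, and dibenzyl ether overnight. Use a fume hood and full polypropylene tubes.

Take a whole-placenta overview, including 488 nm autofluorescence for anatomy, then image three to five systematically placed labyrinth regions at about 1 µm per pixel with 2 µm steps. If neighboring capillaries merge, use confocal stacks for branching.

In Imaris, outline the labyrinth, segment the CD31 channel with Surfaces, and divide vessel volume by the labyrinth volume sampled. Run Filaments on the masked CD31 signal with an algorithm that allows loops to get length and branch points per cubic millimeter, checking first that your license includes it. Analyze blind with fixed settings, and report labyrinth volume too, since diet may change size without changing density. Allow about three weeks, and process both diets together so that shrinkage matches.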